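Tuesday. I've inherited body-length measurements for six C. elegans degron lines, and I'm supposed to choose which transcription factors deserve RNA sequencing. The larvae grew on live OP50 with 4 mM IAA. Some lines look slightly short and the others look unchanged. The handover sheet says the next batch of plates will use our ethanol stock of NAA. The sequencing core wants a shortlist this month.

First I'll pilot growth on both IAA and water-dissolved K-NAA, with untagged worms and each solvent's own control. These auxins can produce different phenotypes, and neither is always stronger, so I can't discard the unchanged lines yet.

The short worms might simply be underfed, in which case we'd be sequencing hunger. The planned NAA is unlikely to help: at 4 mM, both acids in ethanol support less bacterial growth than the potassium salt in water. That rests on slim evidence, so I'll compare lawns myself and log form and solvent beside every length before shortlisting.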